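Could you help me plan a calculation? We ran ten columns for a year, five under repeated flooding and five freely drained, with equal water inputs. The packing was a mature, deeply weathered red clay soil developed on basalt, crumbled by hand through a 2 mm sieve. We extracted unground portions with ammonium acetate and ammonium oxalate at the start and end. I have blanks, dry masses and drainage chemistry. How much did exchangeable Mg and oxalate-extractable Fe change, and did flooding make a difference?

You can subtract the starting values from the final ones. That calculation misleads in freshly crushed rock, where new faces and fines probably inflate the initial yield and then disappear during leaching, hiding any gain in secondary material. Your packing is a mature soil that was only crumbled by hand. Secondary phases already dominate its extracts, and it has no freshly ground mineral surfaces to lose, so the starting soil is a sound baseline.

1. Confirm that sample handling, reagent strength, pH, extraction time and solid-to-liquid ratio matched on both dates, and that the oxalate extractions were run in the dark.

2. Convert each result to moles per column. Subtract the reagent blank molarity from the extract molarity, multiply by the extract volume in litres, and multiply by column dry mass divided by subsample dry mass.

3. Take final minus initial for every column. The acetate result gives the change in exchangeable Mg. The oxalate result gives the change in extractable Fe, conventionally read as mainly poorly crystalline forms.

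4. Average the five changes in each group and give a confidence interval. Treat columns as the replicates, and include the uncertainty of the starting value.

5. Subtract the mean drained change from the mean flooded change to estimate the effect of flooding. A Welch interval is suitable for this comparison.

6. Sum concentration times volume over the drainage collections and subtract what the feed water supplied. Compare this net export with the changes in the solids, remembering that iron can change form without leaving the column.

Read the signs in the ordinary way. A fall in acetate Mg indicates a loss from exchange sites, while a rise in oxalate Fe indicates that iron has moved into more readily dissolved forms.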